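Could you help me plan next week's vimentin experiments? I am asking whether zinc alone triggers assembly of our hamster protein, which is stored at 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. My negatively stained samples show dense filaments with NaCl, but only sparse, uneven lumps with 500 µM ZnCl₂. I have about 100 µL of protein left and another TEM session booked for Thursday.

Most people would add glutaraldehyde and make more grids, but even fixed preparations can miss the large bundles that zinc produces. Save Thursday's session mainly for your NaCl filaments.

For zinc, combine 5 µL of your stock with 5 µL of 1 mM ZnCl₂ right on a slide. Make a second slide with 5 mM ZnCl₂ as a positive control, and a third without protein. Coverslip them and allow 15 minutes somewhere humid. Then look for long fibres by differential interference contrast, with no transfer or wash that could remove them.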